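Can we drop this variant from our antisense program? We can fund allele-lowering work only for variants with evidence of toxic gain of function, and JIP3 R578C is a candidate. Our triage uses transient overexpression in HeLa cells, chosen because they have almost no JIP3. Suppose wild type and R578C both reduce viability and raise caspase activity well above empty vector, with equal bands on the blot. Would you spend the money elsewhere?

Your wild type is killing a line that expresses JIP4, a paralog of JIP3. In HeLa, that killing depends on JIP4. Knockdown reduces or removes it while R578C stays toxic, so your triage would discard a harmful variant.

Run vector, wild type and R578C under both control and JIP4 siRNA. Seed at 70% confluence and transfect 7.5 nM siRNA with RNAiMAX the next day. After 24 hours, transfect 1 µg/mL plasmid with Lipofectamine 2000, leave it overnight, and allow 24 hours of recovery. Divide viability and caspase-3/7 readings by those of vector given the same siRNA. Blot for JIP4 loss and matched JIP3 expression across conditions.

Relief of wild-type toxicity alone, repeated with a second siRNA, supports toxic gain of function. It leaves open whether the variant has a new activity or a stronger version of the normal one. It also doesn't show that antisense will help. For that, compare patient cells with corrected controls and test whether lowering JIP3 rescues them. Keep R578C in the program while you run the six conditions.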